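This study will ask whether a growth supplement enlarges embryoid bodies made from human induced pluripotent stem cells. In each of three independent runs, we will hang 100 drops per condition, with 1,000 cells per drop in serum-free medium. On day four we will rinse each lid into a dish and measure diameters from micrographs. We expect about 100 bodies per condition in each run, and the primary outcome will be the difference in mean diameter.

The expected yield assumes that each drop makes one body. Mouse embryonic stem cells do this with serum and LIF, but in serum-free N2B27 they form several unequal aggregates per drop. Our human cells may behave differently, so we will check. Otherwise, a supplement that merely gathered the same cells into fewer bodies could be mistaken for one that promotes growth.

1. At 48 hours, we will photograph about ten intact drops per condition in each run, and count and measure every aggregate. This must precede pooling, which erases the record of which bodies shared a drop.

2. If every photographed drop holds one, we will compare diameters as planned. Otherwise, we will calculate the mean count per drop, k, for each condition and try planning around it.

3. Predicted yield will be 100 × k × the fraction recovered, and average starting cells per body will be at most 1,000/k.

4. We will estimate how much the count alone could affect size. Assuming equal spheres and a fixed total volume, diameter scales as k^(-1/3), so four bodies would each be about 63% as wide as a single one. Unequal sizes make this only a guide.

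5. We will set the debris cutoff low enough to retain the smallest true aggregates, because excluding them exaggerates both size and uniformity.

6. If the pooled count falls far below the prediction, we will look for handling loss, fusion or an excessive cutoff.

Should we need one body from a known cell input, we will try non-adherent, round-bottomed 96-well plates and check counts and diameters there. These give one mouse aggregate per well in N2B27, although they are not proven better or more uniform than drops under matched conditions.

We will report counts per drop beside the full size distributions, and will not attribute larger diameters to growth where a lower count could explain them.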